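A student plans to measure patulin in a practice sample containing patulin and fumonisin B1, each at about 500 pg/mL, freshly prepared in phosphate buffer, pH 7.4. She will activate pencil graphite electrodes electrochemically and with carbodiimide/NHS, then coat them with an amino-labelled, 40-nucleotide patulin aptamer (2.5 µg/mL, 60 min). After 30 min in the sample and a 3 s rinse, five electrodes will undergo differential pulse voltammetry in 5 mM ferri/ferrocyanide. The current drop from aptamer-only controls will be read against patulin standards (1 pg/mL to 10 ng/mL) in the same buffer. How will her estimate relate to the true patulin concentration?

Let's start with what the electrode senses. Patulin binding changes the aptamer layer and hinders ferri/ferrocyanide transfer, so we should ask whether anything else could lower the current in the sample but not in the standards.

Fumonisin B1 is the obvious candidate, since it could bind the aptamer or adsorb to the graphite. But we have about 0.7 nM fumonisin against 3.2 nM patulin, and a long, flexible aminopolyol bears little resemblance to a small lactone. To double our estimate through binding, it would need to be roughly five times as effective as patulin per molecule, which is implausible. Adsorption should also be slight, because it is dilute, water-soluble and net negative, like the DNA coating.

We might also worry that patulin's lactone opens at pH 7.4. That loss takes many hours to days, whereas we expose a fresh sample for 30 minutes. With fresh standards, any small loss during incubation or rinsing is shared by the calibration.

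We therefore expect an estimate near the true 500 pg/mL, well within the calibrated range, with no appreciable bias from fumonisin. The logarithmic calibration will magnify electrode scatter, so agreement will be approximate, but the plan stands.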